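L95D, a substitution used to stop a horse virus's Rev protein from associating with itself, also disturbs its localization to the nucleus. Rev then fails to export even RNAs that need little self-association, which makes self-association look indispensable.

Similarly, trimming the last residue from a protein tail can seem to abolish its binding to 14-3-3 proteins in cells. Affinity falls only moderately, but the phosphorylation needed for binding suffers too. Both times, two losses get booked as one.

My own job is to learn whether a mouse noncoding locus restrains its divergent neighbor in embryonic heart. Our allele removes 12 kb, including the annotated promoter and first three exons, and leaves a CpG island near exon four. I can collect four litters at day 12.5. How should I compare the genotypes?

My deletion is the Rev substitution, and its unintended casualty could be termination, on either strand. That island might launch an unannotated antisense RNA that normally ends within the 12 kb. In mutants it could continue into the neighbor on the neighbor's own strand, and I would mistake the extra counts for lost repression.

So I'll use stranded RNA-seq and plot uniquely mapped coverage through both flanking genes in both genotypes, scaled to show faint intergenic signal. I'll follow any transcript that keeps its start but loses its end, confirming continuity into the neighbor by strand-specific RT-PCR. If it connects, I'll report an effect of this allele and leave normal regulation unresolved.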